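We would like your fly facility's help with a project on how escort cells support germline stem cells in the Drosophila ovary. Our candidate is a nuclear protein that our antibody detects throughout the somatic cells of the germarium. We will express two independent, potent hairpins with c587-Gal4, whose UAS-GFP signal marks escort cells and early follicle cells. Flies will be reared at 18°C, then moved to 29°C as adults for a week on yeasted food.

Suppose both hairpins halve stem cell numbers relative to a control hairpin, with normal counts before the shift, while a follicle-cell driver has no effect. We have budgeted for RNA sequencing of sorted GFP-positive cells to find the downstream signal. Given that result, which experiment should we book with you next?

Let us see how far that result would take you. Two independent hairpins make an off-target effect unlikely. The control hairpin accounts for the warmth, the food and a week of ageing. Normal counts before the shift argue against a niche that was badly built, even though 18°C does not silence Gal4 completely. The negative follicle-cell driver weighs against follicle cells, assuming it gives comparable knockdown.

It is tempting to say that only escort cells remain. However, the stem cell count reflects knockdown wherever Gal4 is active in the fly, and your GFP description covers only the cells bright enough to see in the germarium.

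Close at hand are the cap cells, which anchor the stem cells, supply their main maintenance signal and contain your protein. Gal4 activity too weak to give obvious GFP might still deplete it with a potent hairpin. Farther away, c587 is also active outside the ovary, including in the fat body and nervous system. Stem cell maintenance depends on nutritional and hormonal signals, so knockdown there could give the same adult-onset loss. Both hairpins would reproduce it, and the follicle-cell driver would not.

Would sequencing sort this out? Escort cells would probably show altered transcripts after losing a nuclear protein, whether or not those changes caused the stem cell loss. They would also respond to a disturbed niche or altered physiology. You could obtain a convincing list from the wrong cells. Restoring the protein with c587 would not help either, since that restores it in all the same places.

I would book a repeat of the knockdown with an independent escort-cell driver, using both hairpins, the control and the same temperature schedule, and hold the sequencing until then. We should check that this driver is silent in the other tissues where c587 is active. We should also use your antibody on ovaries from both drivers to see whether escort cells lose the protein while cap cells retain it. If stem cells fall again under those conditions, go on to sequence. Escort cells remain the likeliest explanation, but I am confident this cross is worth doing first.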